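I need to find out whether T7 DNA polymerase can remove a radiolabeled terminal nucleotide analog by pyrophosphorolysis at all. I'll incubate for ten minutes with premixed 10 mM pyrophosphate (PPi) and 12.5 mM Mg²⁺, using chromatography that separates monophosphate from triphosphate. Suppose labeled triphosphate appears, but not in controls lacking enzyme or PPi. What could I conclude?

Exonuclease activity can't fool me, because it yields monophosphate.

This mixture does exceed its solubility, and such mixtures lose solute on standing, which corrupts any result that depends on concentration. Mg-PPi precipitates above roughly 5 mM in about 30 seconds, so for a rate curve I would add Mg²⁺ last and finish within 20 seconds.

My question, though, is only whether the reaction happens. Precipitate may well form and slow it, but that cannot explain a triphosphate whose appearance requires both enzyme and PPi. I'll run the incubation as written and, given that result, report that the polymerase can remove the analog by pyrophosphorolysis.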